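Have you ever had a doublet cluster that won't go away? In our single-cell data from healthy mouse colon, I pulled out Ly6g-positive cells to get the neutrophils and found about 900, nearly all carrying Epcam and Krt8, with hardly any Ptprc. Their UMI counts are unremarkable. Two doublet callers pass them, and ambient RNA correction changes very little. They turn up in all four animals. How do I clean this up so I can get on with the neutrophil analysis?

These are most likely distal colonocytes, which express Ly6g even in healthy mice, so there is no doublet problem to clean up. Epcam and Krt8 with almost no Ptprc, ordinary UMI counts and consistency across four animals all point that way. Selecting on Ly6g also misses many real neutrophils, because the transcript is poorly detected in mature tissue neutrophils.

The quickest check is to highlight the 900 cells on your full embedding and plot S100a8, S100a9, Csf3r and Cxcr2 alongside Krt20, Car4 and Muc2. I'd expect them to sit with the colonocytes and lack the neutrophil genes, whereas true doublets would carry both programmes. If they are colonocytes, return them to the epithelium.

Proximal epithelium expresses little or no Ly6g, so if your samples included no distal colon, consider reads misassigned from a related Ly6 gene. If you need to know, inspect the alignments, where uniquely mapped reads in Ly6g exons would support real expression. Also check that your selection matched the gene name exactly, since a pattern search would pick up genes such as Ly6g6c and Ly6g6e.

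To find the neutrophils, recluster the immune cells and look for those four neutrophil genes together, without Epcam or Krt8, and with little Csf1r or Ccr2 to distinguish them from monocytes. They contain little RNA and are often discarded during cell calling or QC, so go back to the unfiltered matrix and lower the cutoff to about 100 to 200 genes. If you used Cell Ranger, include introns and use force-cells to admit low-count barcodes, then remove clusters containing only ambient RNA.

You may still find only a handful, because healthy colon has very few neutrophils and they survive dissociation poorly. In that case, this dataset won't support a neutrophil analysis. For abundance, use flow cytometry or count cells positive for neutrophil elastase and negative for EpCAM in sections, since distal colonocytes carry Ly6G protein too. For transcriptomes, pool fresh colons, sort live EpCAM-negative cells positive for CD45, CD11b and Ly6G, and load them promptly with RNase inhibitor.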